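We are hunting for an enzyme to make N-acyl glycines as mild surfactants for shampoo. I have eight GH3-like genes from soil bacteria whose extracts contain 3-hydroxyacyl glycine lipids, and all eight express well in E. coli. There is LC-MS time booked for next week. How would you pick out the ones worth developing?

The usual screen analyses lipids from the expressing cells, but active GH3-like enzymes can yield nothing detectable there. Start with crude lysates instead. Add ATP, Mg²⁺, glycine and fatty acid sonicated in Triton X-100, incubate at pH 8 and 30°C for 30–60 minutes, then extract for LC-MS.

Give every candidate palmitate and, separately, the expected hydroxy acid, which may respond far more weakly despite matching the natural lipid. Compare against empty-vector and no-ATP reactions. This approach rests on one ornithine enzyme, so try several chain lengths before rejecting anything.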